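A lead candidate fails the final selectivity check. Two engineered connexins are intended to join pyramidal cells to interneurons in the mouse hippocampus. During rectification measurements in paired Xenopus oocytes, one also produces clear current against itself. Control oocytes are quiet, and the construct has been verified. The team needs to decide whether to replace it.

Retest in mammalian cells first, because oocyte self-coupling does not always carry over. How often this happens is unknown. Use dual patch clamp in cells lacking Cx43 and Cx45, starting with about ten pairs each for both self-pairings, the intended pairing and untransfected controls. Confirm membrane localization. Keep the candidate if the partners couple and both self-pairings match background precisely enough to exclude leakage that matters. Redesign if self-coupling persists. For a retained pair, verify in mice that neither variant has an effect when expressed alone on both sides.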